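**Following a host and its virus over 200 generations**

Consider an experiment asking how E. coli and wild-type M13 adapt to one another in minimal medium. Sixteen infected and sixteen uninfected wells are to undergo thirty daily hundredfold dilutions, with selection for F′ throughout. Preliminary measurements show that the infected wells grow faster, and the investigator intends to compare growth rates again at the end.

A simple endpoint comparison could credit coevolution to wells that no longer contain virus. M13 can vanish from a majority of lines, probably through imperfect inheritance, even when it aids growth and its receptor plasmid is retained. Rapid growth may continue afterward.

To sustain infection, supply susceptible cells at every passage. Raise the uninfected ancestor overnight from frozen stock in the same medium and dilute it 1:100. Mix 2 µl with 2 µl of the evolving culture and 196 µl of medium. Ancestral cells should make up about 1% of the inoculum, so correct the dilution for unequal densities. Treat control wells alike, because the addition brings gene flow as well as new infections. This fraction leaves room for host evolution, but the minimum needed is unknown and would take a pilot to find.

Verify persistence in all wells at five-passage intervals, including the endpoint. Place 2 µl of filtrate on a 0.7% agar overlay of the ancestor, and examine negatives by PCR for phage genes before interpreting any growth difference.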